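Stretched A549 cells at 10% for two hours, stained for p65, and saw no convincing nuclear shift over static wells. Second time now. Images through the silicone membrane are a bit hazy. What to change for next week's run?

I'd change the timing first. Nuclear p65 often peaks around 30 to 60 minutes and then leaves as IκBα is remade, so two hours may be too late. Try 15, 30, 60 and 120 minutes, staggering the starts if your rig allows, and fix immediately in 4% paraformaldehyde for 15 minutes.

Add a static membrane treated with TNF at 10 ng/mL for 30 minutes, and the same on a glass coverslip. If neither shows a shift, suspect the antibody or permeabilisation (try 0.2% Triton for 10 minutes). If only glass works, the membrane is the problem. If both work, you can trust a negative stretch result.

The haze could well hide a partial shift, so stop imaging through the silicone. After staining, cut out the membrane and mount it with the cells facing a number 1.5 coverslip, notching one corner first so you know which side is which. Use a confocal if you can, and sample the same central region each time, since strain differs near the edge. Measure nuclear to cytoplasmic ratios with a DAPI mask in a few hundred cells per well, and plot the distribution, because a responding minority disappears in the mean.

The stimulus may also be too gentle. A549 cells often respond little to 10%, so include 15 to 20% cyclic stretch at about 0.5 Hz if you're modelling injury, and check whether your rig reports linear or area strain. Use nearly confluent cells on collagen I and confirm they're still attached afterwards. Switch to low serum the night before and leave the medium alone on the day, as handling can raise the static baseline.

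If TNF works and stretch still does nothing, measure IL8 and NFKBIA mRNA at one to four hours, which can reveal a response too small to see. Should those be flat too, try stretch with a low TNF dose, around 0.5 ng/mL, since it may amplify inflammation without starting it.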